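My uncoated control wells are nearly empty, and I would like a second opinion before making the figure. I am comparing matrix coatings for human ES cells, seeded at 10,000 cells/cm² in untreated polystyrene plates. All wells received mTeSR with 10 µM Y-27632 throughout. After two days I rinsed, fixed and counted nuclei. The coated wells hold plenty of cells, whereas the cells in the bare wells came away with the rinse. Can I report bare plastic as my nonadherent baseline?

You can. The case to watch for is fibroblast-conditioned medium with sustained 10 µM Y-27632, in which sparse human ES cells stick to bare polystyrene and multiply as scattered cells. That would spoil a negative control. You used mTeSR, however, and in that medium they fail to attach to untreated plastic even with the inhibitor present. Your empty wells mean what they appear to mean.

Plot retained nuclei per square centimetre for each coating beside the uncoated baseline, keep the rinsing identical across replicates, and name the medium in the legend.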